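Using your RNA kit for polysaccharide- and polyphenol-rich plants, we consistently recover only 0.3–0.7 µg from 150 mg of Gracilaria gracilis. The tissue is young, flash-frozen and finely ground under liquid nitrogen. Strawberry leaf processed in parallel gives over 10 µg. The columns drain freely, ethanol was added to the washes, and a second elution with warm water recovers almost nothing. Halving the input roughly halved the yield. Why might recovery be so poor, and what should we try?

My best bet is that the kit's chemistry doesn't suit Gracilaria. Agar-producing reds have few of the phenolics such kits target, and often yield several times more with quick guanidine lysis and a plain silica column. Your strawberry control only shows that the kit works. Free flow and proportional yield argue against simple overloading.

Try a standard plant RNA kit, or this, beside your current kit on one batch of powder:

1. Vortex 150 mg for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Spin at 15,000 g for five minutes at room temperature.
2. Mix the supernatant with an equal volume of absolute ethanol and load a silica RNA column.
3. Wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol. Load and wash at 8,000 g for one minute each.
4. Spin dry at 13,000 g for five minutes, elute in 20 µL of water, treat with DNase and check integrity.

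If yield stays low, add 2 µg of strawberry RNA to cleared seaweed lysate and to plain lysis buffer. Process both alongside unspiked lysate and measure by fluorometry.

- If the seaweed lysate loses the spike, suspect binding. CTAB/LiCl is then a fallback, though it usually recovers less from agar producers.
- If the spike comes through, RNA is probably staying in the debris. Double the lysis buffer, lyse at room temperature to limit agar extraction, and re-extract the pellet.
- If that releases nothing more, the tissue may simply contain little RNA. Pool several preps.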